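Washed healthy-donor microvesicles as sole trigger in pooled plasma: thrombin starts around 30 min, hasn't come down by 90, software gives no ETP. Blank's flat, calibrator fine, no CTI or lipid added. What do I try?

Most likely the plasma's tissue factor pathway inhibitor (TFPI) is damping an already weak trigger, and the software can't calculate ETP without a finished tail.

Preincubate the plasma, including that for calibrator wells, with inhibitory anti-TFPI antibodies for 15 minutes at 37 °C. Start at 100 µg/mL and titrate for complete curves with a flat treated blank. If the blank rises, try plasma collected in low-contact-activation tubes. Keep CTI out, as it may abolish your signal, and lipid too, as it masks differences between samples.

If that fails, or you need TFPI intact, titrate vesicles up to about four times your current dose and read for 120 minutes. If more vesicles help, suspect washing losses and resuspend in less volume.

To measure just the vesicles' lipid contribution, trigger with 1 pM tissue factor (PRP-Reagent).

If tails still don't finish, report lag, peak where reached, and area to a fixed time, noting that late lags repeat poorly and unfinished curves overestimate peak.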